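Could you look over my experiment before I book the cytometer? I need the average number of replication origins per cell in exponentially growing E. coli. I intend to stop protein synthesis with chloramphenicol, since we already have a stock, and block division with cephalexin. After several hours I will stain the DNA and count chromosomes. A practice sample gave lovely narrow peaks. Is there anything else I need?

You need rifampicin. Although chloramphenicol shuts down translation within seconds in permeable cells, origins keep firing for longer than they do in rifampicin. A cell with four origins at dosing can end up with eight complete chromosomes, so your narrow peaks could hide an overcount. Waiting longer cannot undo it.

Add rifampicin at 300 µg/ml together with cephalexin at 36 µg/ml. Incubate for about four hours, confirming that the peaks are discrete and no longer changing. Multiply each peak's chromosome number by its fraction of cells, then add the products. Don't count unresolved histograms, which rifampicin can give when DnaA is overactive.

Describe your practice result as chromosomes per cell after chloramphenicol runout. Assuming division stopped and forks finished, it is a ceiling on the origin count, perhaps a quarter too high.

Not every lab sees this gap, so test yours. Give half a culture rifampicin and half chloramphenicol at 200 µg/ml, with cephalexin in both, and take the ratio of the means.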